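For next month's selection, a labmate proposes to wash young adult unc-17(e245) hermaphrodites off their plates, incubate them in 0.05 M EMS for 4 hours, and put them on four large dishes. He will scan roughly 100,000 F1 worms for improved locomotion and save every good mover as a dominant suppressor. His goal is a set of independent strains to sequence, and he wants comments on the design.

Replace the young adults with synchronized L1 to L3 larvae. As written, the plan will produce convincing F1 movers, but most of the fertile ones will leave only uncoordinated progeny. They probably carry the suppressor in body tissue and not in the germline. When the parents are treated as young larvae, nearly every candidate passes the trait on.

The change takes little work. He can bleach the adults he would otherwise have treated, hatch their eggs overnight in M9, and feed the hatchlings to the desired stage. His dose and exposure time can stay. If he chooses L1, broods will be about a third smaller, so he should use about half again as many parents to reach his F1 total.

Four dishes are also too few. Suppressed siblings often turn up together, and only one line per dish can be counted as independent. Several dozen plates would serve him better.

No mover should enter the strain list on appearance alone. He should single each one, look for suppression in its F2, typically in about three-quarters of the brood, and advance only those that transmit toward sequencing.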